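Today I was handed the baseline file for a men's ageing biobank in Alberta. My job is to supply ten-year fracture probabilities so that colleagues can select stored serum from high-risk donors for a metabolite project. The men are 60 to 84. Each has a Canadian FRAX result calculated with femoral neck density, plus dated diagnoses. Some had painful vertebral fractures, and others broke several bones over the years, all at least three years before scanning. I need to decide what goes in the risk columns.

The prior fracture input carries no information about which bone broke or how many did, yet both affect risk long afterwards. If I simply export the scores, some high-risk donors will land in the comparison group.

I will first count each man's distinct, clinically diagnosed low-trauma fractures, dropping skull, neck, hand, ankle and foot injuries, and confirm that anyone with a qualifying fracture was entered as yes. Men with two or more get major osteoporotic probability × 1.3 and hip probability × 1.7. Men whose only fracture was clinical vertebral get the 1.3 alone. The rest keep their scores, including those with one broken hip. Nobody gets the 1.3 twice. Only then will I assign risk categories.

My reservation is that these factors derive mostly from women and have no external validation. I will retain the raw columns to see whose category changes. Once we have ten-year follow-up, I can divide cumulative incidence, with death as a competing risk, by mean adjusted probability in each history group and look for ratios near one.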